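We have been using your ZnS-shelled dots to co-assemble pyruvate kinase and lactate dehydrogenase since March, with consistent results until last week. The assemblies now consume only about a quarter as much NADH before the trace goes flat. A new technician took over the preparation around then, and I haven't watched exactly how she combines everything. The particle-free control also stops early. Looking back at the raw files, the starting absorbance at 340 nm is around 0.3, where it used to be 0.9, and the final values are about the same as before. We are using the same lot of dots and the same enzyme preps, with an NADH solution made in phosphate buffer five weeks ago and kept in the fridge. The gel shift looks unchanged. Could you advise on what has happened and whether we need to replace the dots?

You shouldn't need new dots. The NADH has most likely degraded, as phosphate accelerates its breakdown and five weeks is a long time in solution, even refrigerated.

In a 1 cm path, your starting absorbance has fallen from the equivalent of about 145 µM NADH to under 50 µM. If the traces end near 0.1, the available change has shrunk from 0.8 to 0.2, which is the quarter you are seeing. The reaction is simply running out of NADH. The particle-free control and unchanged gel shift also point away from the assemblies.

The other possibility is that less NADH is being added, especially if the drop was abrupt, since decay should show as a drift across earlier runs. You can separate the two in an afternoon:

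1. Make fresh NADH at about 10 mM in 10 mM Tris, pH 8.5. A 100-fold dilution should read about 0.62 at 340 nm in a 1 cm cuvette. If it is well below that, try a new bottle of powder.

2. Read the old stock at the same nominal concentration. A low value confirms a bad stock. If it reads normally, go through the dilution and pipette settings with your technician, and check the blank and, for plates, the fill volume.

3. Add 100 µM fresh NADH to a reaction that has gone flat. The absorbance should jump and then fall again. In the unlikely event that it stays high, remake the PEP and ADP.

4. Rerun the assemblies and free enzymes from a starting absorbance of 0.9. The assembly procedure only needs attention if the control recovers and the assemblies remain slow. In that case, check whether the order of addition has changed. Adding pyruvate kinase to the dots 10 minutes before lactate dehydrogenase may arrange them better, but results vary, so compare it with her method.

From now on, make NADH on the day or keep single-use aliquots in the dark at −80 °C, and add a starting absorbance check of 0.8 to 1.0 to the protocol. I would also repeat last week's runs, since low NADH may have affected the initial rates.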